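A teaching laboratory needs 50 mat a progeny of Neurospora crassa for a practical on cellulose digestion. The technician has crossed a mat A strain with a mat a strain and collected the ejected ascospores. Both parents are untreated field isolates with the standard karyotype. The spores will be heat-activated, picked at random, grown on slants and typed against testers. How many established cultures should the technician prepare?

Meiosis produces both types equally. If their chances of surviving to typing are s(a) and s(A), the recovered mat a fraction is p = s(a)/[s(a) + s(A)]. A mutagenized, rearranged parent can make these chances unequal despite random picking, and p must then be measured among unselected progeny of that cross. These parents are untreated and share a karyotype, so take the chances as equal, giving p = 1/2. The count is binomial, so about 95% assurance requires n/2 − 1.645√(n/4) ≥ 49.5. Prepare 117 cultures, using the ordinary 1:1 expectation.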